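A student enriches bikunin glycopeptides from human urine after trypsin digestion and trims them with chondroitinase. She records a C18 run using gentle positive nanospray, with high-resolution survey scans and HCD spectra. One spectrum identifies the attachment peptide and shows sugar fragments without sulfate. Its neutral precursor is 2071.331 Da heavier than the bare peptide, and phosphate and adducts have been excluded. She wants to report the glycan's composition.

Do the fragments show that the glycan is unsulfated?

No. HCD can strip every sulfate, so she should count from the precursor.

What is the count?

Subtracting 993.2809 for the unsaturated hexasaccharide and 379.1115 for each of two further disaccharides leaves 319.827. Dividing by 79.9568 gives four sulfates on ten sugars.

Must she repeat the measurement in negative mode?

No. Loss during gentle positive ionization appears limited. Because that evidence comes from one setup, she should look for an exactly coeluting precursor 79.9568 Da heavier, which could mean hers is a source fragment.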